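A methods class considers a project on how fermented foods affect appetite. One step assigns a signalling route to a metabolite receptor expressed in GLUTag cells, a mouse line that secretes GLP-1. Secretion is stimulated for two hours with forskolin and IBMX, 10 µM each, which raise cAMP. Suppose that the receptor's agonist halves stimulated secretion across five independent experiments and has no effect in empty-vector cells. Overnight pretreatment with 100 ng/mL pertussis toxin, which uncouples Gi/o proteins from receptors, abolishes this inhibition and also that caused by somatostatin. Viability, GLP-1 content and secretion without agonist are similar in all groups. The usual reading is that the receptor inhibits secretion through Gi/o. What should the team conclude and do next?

The inference rests on pertussis toxin removing the agonist's effect by uncoupling Gi/o, so the question is whether anything else could produce the same pattern.

Saturation is one candidate. Forskolin with IBMX drives cAMP strongly, and if the toxin pushed secretion against a ceiling, inhibition by another route might be hidden. However, secretion without agonist is similar across groups, so there is no sign of extra drive, and the same stimulus leaves room for a twofold inhibition. Depletion of hormone over two hours could also flatten differences, but GLP-1 content is similar throughout. Comparable viability likewise argues against injury as the cause of reduced release.

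Timing could matter if the toxin acted too slowly or wore off. It generally needs a few hours to enter cells and modify its targets, and the modification is covalent, so overnight exposure should comfortably cover a two-hour assay. Loss of the somatostatin response shows that it worked in these cells. Incomplete treatment, or a substantial independent contribution from the toxin-insensitive protein Gz, would leave residual inhibition, and none remains.

The agonist might instead act on another receptor, or alter secretion as a fuel or through pH, which are real possibilities for a metabolite. Those effects should also appear in empty-vector cells, where it does nothing. Chance is an unlikely explanation for a halving seen across five independent experiments.

The results do not distinguish reduced cAMP production from a more direct action on calcium channels or exocytosis. Both lie downstream of Gi/o, however, so the proposed statement holds either way. Effects on appetite belong to later stages of the project and are not part of this claim.

None of the alternatives fits the observations well, and the usual reading can be accepted with high confidence. The team should record that the expressed receptor inhibits stimulated GLP-1 secretion through Gi/o in GLUTag cells, and proceed to the next step of the project without adding experiments to this one.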